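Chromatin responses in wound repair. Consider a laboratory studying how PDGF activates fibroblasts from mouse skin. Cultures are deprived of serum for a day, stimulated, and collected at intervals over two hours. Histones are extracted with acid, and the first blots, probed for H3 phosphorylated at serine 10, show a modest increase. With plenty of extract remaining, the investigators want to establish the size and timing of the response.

A phospho-specific antibody also contacts the residues around its target. Many H3S10ph antibodies lose binding when lysine 9 is dimethylated, so a modest increase may be only part of the response. In starved human fibroblasts given EGF, the detectable rise lies on precisely these tails. The direct evidence is narrow and other laboratories' results are mixed, so test mouse cells by measuring both forms.

First validate an H3K9me2S10ph antibody by dot blot, using 0.5 and 1 µg each of unmodified, K9me2, S10ph and doubly modified peptides. Add phosphorylated K9me3 and acetylated versions if available. Only the intended target should react.

Next, probe parallel BSA-blocked membranes for the dual mark, conventional S10ph and total H3 across the time course, staying within each antibody's linear range. Confirm that cell cycle profiles match, since mitotic cells are rich in the dual mark.

Divide each phospho-signal by total H3 and then by the mean normalized vehicle value. Plot two separate curves, because intensities from different antibodies cannot be added or compared.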